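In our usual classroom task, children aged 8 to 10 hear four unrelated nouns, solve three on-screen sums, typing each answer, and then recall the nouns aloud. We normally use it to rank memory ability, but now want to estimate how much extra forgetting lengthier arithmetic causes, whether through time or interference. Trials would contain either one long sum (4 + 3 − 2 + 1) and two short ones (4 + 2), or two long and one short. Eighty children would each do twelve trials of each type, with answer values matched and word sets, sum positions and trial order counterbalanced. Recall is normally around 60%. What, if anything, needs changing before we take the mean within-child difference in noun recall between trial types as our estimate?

The two trial types differ by replacing one short sum with a long one, which raises the total from five arithmetic operations to seven. At this age, that should add several seconds of work. Because all four nouns are heard before any arithmetic, the extra work falls within the retention interval of every noun, wherever the long sum appears. Delay and interference increase together, but the stated aim includes both, so they need not be separated.

Typing could take as long as calculating for some children. However, both trial types require three answers with matched values, so that burden should be the same. Counterbalancing covers word difficulty, the position of the long sums, fatigue and the build-up of interference from earlier lists. Children may rehearse between steps or struggle more with long sums, but those responses are part of the effect of setting lengthier arithmetic.

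A task used for ranking children might leave too little room to show a difference between conditions. Here, recall near 60% is well clear of both floor and ceiling. Forgetting may have slowed by the time the extra operations are added, so the difference could be modest, which makes precision the remaining concern.

Each child contributes 48 nouns per condition. Treating these as independent gives a sampling error of about ten percentage points for one child's difference, and about 1.1 points for the mean of eighty. Allowing for nouns being forgotten together and for children differing in susceptibility, a standard error near 1.5 points is a reasonable expectation, giving a 95% interval of roughly three points either way. Individual difference scores would be noisy, but the group mean should either reveal a loss of around five points or place a useful limit on a smaller one.

Nothing needs changing. The study should run as planned, with the mean within-child difference taken as the extra forgetting caused by making a second of the three sums long.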